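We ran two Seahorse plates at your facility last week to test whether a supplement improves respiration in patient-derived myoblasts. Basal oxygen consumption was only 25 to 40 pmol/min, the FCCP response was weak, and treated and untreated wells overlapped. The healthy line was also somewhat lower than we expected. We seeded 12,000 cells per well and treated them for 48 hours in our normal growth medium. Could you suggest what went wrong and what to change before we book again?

The likeliest problem is too few cells at assay time, possibly combined with a suboptimal FCCP dose. Since the healthy line was also low, these plates don't yet tell you whether the supplement works. I'd check the following, in order.

1. Look at cell coverage in any images or protein readings you have. Seeding 12,000 is sparse for the 24-well format and can be marginal in the 96-well. Try 10,000 to 30,000 for 96 wells or 30,000 to 60,000 for 24, aiming for an even, nearly confluent layer without fusion. Coat with collagen or Matrigel, rest the plate for an hour at room temperature after seeding, and wash gently.
2. Titrate fresh FCCP at 0.5, 1, 2 and 3 µM, since both too little and too much give a weak response.
3. Confirm that the assay medium contains 10 mM glucose, 1 mM pyruvate and 2 mM glutamine at pH 7.4. Missing pyruvate can limit maximal respiration.
4. Use early, matched passages and test for mycoplasma, as ageing or infected myoblasts respire unreliably.

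Book one optimisation plate first, crossing three densities with the FCCP doses in both untreated lines, and photograph wells before and after washing to reveal cell loss. In the 96-well format, aim for basal rates of roughly 50 to 150 pmol/min and about a doubling with FCCP in healthy cells. If well covered wells still read low, ask us to review the raw oxygen traces, calibration and injections.

Then repeat the supplement comparison with at least six wells per condition and a vehicle control, normalised to cell count, across three independent cultures. If the groups still overlap, high glucose in your growth medium may be masking a benefit. Try treating in 5 mM glucose, or glucose-free medium with 10 mM galactose if the patient cells tolerate it. You could also treat for five to seven days in flasks, then seed equal numbers the day before the assay.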